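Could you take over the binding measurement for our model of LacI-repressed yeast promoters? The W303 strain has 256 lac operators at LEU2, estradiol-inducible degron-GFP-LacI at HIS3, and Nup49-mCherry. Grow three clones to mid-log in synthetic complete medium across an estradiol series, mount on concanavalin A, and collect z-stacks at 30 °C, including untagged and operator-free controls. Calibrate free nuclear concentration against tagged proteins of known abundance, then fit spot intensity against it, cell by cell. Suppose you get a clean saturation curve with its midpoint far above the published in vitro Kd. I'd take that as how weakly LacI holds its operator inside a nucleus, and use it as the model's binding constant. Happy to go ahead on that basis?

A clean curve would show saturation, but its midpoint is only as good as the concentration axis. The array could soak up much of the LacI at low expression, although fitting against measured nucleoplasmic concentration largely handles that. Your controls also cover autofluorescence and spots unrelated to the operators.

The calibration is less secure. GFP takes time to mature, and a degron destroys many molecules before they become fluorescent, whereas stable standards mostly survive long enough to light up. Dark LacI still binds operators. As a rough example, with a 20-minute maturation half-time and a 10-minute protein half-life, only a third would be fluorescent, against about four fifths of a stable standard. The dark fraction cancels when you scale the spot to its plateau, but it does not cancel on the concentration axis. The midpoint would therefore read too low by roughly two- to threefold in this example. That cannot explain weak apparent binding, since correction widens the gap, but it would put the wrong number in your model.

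If the degron removes molecules that quickly, what happens to those sitting on an operator? Unless binding protects them, they are destroyed too, and each loss vacates a site just as dissociation would. The midpoint then reflects the dissociation and degradation rates added together, divided by the association rate. For a protein that releases DNA within seconds, this would hardly matter. LacI can stay for many minutes, so degradation could account for much of its departure.

You could therefore get a clean curve with a high midpoint partly because the protein is short-lived. Better calibration would not remove that effect, and all three clones would share it. Chromatin and nonspecific DNA may also weaken apparent binding, but this strain cannot separate their contribution from turnover.

I would not use that number as LacI's nuclear affinity. I would remove the degron, keep the background low with a weak promoter, and remeasure across a range of expression with the same imaging. This also brings GFP maturation closer to that of the standards. Comparing the two curves will show how much the degron costs, and the stable protein's midpoint is the apparent constant to take into the model.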